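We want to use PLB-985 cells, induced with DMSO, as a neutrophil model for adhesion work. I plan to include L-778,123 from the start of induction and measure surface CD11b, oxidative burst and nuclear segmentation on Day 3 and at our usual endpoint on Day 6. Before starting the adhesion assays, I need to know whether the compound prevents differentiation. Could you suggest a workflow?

Prepare to measure transcripts and recovery after washout, in case surface staining is low. In HL60 cells induced with 5 µM ATRA, continuous L-778,123 suppresses surface CD11b, burst and lobulation while granulocytic mRNAs rise strongly. If both compounds are removed at 24 hours, markers and burst develop by Day 3, but nuclei stay unlobulated. Whether this carries over to your DMSO protocol is unproven, so use the following as a starting point.

1. Set up uninduced, inhibitor-only, induced plus vehicle and induced plus inhibitor cultures. Keep solvent from the drug stock low and matched, since DMSO is also your inducer.
2. Add two induced cultures, one with inhibitor and one with vehicle. At 24 hours, wash both into medium without inducer or drug.
3. On Days 3 and 6, run your three assays and freeze pellets for RNA. Confirm that the continuously induced vehicle control differentiates.
4. If surface CD11b rises normally with the inhibitor, keep your usual assay.
5. If it stays low, measure ITGAM, ITGB2 and JAML by RT-qPCR. Normalize to stable reference genes, and check that each target rises in the induced control.
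6. Compare staining and burst between the two washed cultures. One day of DMSO may be too little to drive differentiation. If the vehicle pulse fails, repeat with DMSO restored to both cultures after the wash.
7. Record nuclear shape on its own, without letting round nuclei overrule the other results.

Strong transcript induction means that the program is running, though it does not establish that continuously treated cells are functionally mature. If markers and burst also develop after washout, report an induced program with reversible suppression of those readouts. If only one test is positive, report the two findings separately. If transcripts stay flat and viable cells fail to recover while their controls differentiate, call it a block.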